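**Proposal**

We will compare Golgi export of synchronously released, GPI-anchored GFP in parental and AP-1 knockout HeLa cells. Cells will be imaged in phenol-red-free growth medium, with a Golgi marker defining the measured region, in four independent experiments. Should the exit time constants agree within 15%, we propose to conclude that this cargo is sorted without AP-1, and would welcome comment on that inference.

**Review**

The inference goes from an unchanged output to an unneeded component. It fails wherever a different mechanism can sustain that output. Mouse nerves illustrate this: concentrated lidocaine triggers peptide release by a channel-independent route, masking the deletion of two channels that are essential at lower concentrations.

Here microtubule-dependent tubules provide the masking, and the authors would mistake their activity for successful sorting.

After AP-1 loss, cargo leaves in these tubules apparently unsorted, so matching curves would show only that bulk exit speed is preserved. Please measure both lines with and without 10 µM nocodazole, maintained from four hours before release, and confirm continued parental export. A greater relative delay in nocodazole would establish a role in microtubule-independent export, though not AP-1's share of normal traffic. Before making any claim about sorting, also co-release VSVG in cells with intact microtubules, and score tubules that contain both of these normally segregated cargoes.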